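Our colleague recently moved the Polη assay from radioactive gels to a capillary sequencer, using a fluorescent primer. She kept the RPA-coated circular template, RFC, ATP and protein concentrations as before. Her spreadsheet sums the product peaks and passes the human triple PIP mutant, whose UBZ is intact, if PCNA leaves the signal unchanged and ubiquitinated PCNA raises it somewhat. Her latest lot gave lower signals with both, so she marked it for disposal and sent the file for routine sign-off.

Keep the lot for now, and change the spreadsheet to require reduced extension with both clamps. Switching detectors does not alter the reaction. RFC still loads PCNA, which seems to get in the way at the primer end when Polη has no PIP boxes. Nor can the UBZ supply the rise she expected, as it works only together with at least one PIP box. Her rule would discard correct protein and could favor lots contaminated with a clamp-responsive polymerase.

For each trace, divide the area of peaks beyond a fixed product length by the total area of primer and products. This also corrects for injection differences. Divide the result for each clamp by the no-PCNA result. Release the lot if both ratios are below one, its basal activity matches a reference, and wild type is stimulated by the same reagents. Check that no peaks are off scale.

Because the expected pattern comes from limited qualitative gel evidence, she should establish cutoffs on this instrument with replicate verified lots. A run without RFC would test whether the decrease requires loading.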